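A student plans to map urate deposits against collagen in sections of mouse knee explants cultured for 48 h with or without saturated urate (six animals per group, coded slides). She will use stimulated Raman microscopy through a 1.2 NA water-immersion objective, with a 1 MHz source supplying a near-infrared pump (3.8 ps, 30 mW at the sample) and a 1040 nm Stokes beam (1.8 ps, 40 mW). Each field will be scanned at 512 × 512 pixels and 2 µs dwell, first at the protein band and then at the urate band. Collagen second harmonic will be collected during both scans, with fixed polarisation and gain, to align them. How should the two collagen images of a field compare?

The second collagen image will probably be dimmer and distorted, with holes or bright damage spots, and even the first may be damaged as it is acquired.

The average powers sound gentle, but at 1 MHz they mean 30 and 40 nJ per pulse, eighty times the energies from a typical 80 MHz source. Focused at 1.2 NA, these pulses reach roughly 10¹² to 10¹³ W/cm², enough for optical breakdown and ablation. Short dwell cannot help, because a single pulse can do the damage. Alignment and the urate map would both be unreliable.

She should use a high repetition rate source, or cut pulse energies to around 1 nJ or less, and confirm that repeated scans of spare sections match.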